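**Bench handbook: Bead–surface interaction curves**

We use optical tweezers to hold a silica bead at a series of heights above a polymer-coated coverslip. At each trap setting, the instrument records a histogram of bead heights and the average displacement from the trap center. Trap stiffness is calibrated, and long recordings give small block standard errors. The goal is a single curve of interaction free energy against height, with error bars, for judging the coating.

1. **Convert the recordings.** Compute −kBT ln(count) minus the trap potential for each populated bin. For a stiff trap, estimate the slope at the mean height as minus stiffness times mean displacement. Stack both in y, since they describe one curve.

2. **Build a Gaussian process covariance K.** Use k = w² exp[−(x−x′)²/(2ℓ²)] and its derivatives, which link values to slopes.

3. **Leave the noise unknown.** Set C = K + blockdiag(σf²I, σd²I), plus tiny jitter, with one variance for histogram values and one for slopes. This is the decisive step. Block errors miss kernel mismatch, numerical error and unmodeled correlations. Imposing them can make ℓ collapse as the curve chases residuals, and longer recordings will not remove the mismatch.

4. **Set broad normal priors on ln ℓ, ln w, ln σf and ln σd.** Scale them to the trap spacing and observed energies and forces, so that noise can rise well above sampling error.

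5. **Marginalize the offsets,** because each histogram has an arbitrary zero. Use P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each histogram value's trap setting and is zero for slopes.

6. **Score the parameters.** Add the log priors to ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ], which rewards predicting each omitted observation.

7. **Sample all four with the No-U-Turn sampler,** since optimizing gives narrower, more often overconfident bands. Start with four dispersed chains, 500 warmup steps and 1,000 draws. Require R̂ below 1.01 and effective sample sizes above 200.

8. **Average the predicted curves.** Add the covariance of the conditional means to the average conditional covariance to include parameter uncertainty.

9. **Check the fit,** because evidence for this recipe is limited. Look for multiple modes or ℓ far below the trap spacing. Expect noise above the block errors. Confirm that fewer settings and shorter recordings widen the bands, and compare with weighted histogram analysis where counts are plentiful.

10. **Report cautiously.** Bands still tend to be narrow, and a zero prior mean lowers barriers when settings are sparse.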